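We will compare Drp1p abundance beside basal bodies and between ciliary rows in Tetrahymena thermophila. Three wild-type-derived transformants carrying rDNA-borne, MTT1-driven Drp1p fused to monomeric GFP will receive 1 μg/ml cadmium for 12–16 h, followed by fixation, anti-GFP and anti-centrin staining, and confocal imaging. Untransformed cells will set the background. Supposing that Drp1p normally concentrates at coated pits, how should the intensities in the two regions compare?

I first need to place the coated pits. In Tetrahymena, alveolar sacs underlie most of the plasma membrane, and coated pits form at parasomal sacs just beside the basal bodies. A pit protein should therefore follow the ciliary rows.

Could the tag or promoter redirect Drp1p? High-copy rDNA and overnight cadmium induction will probably overexpress it, raising the cytoplasmic pool and perhaps producing some aggregates. To erase the contrast, though, the fusion would have to lose its targeting almost entirely or swamp the pits with diffuse signal. Monomeric GFP limits tag-driven clustering, dynamins commonly retain targeting when tagged, and the cortex between rows offers few comparable binding sites. I would expect reduced contrast at worst.

I also wonder about resolution, since each pit lies only a fraction of a micrometre from its basal body. The signals may partly overlap, but the rows are roughly two micrometres apart, which confocal imaging easily resolves.

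I expect clearly higher background-subtracted intensity beside basal bodies in all three transformants, appearing as rows of puncta slightly offset from centrin. Between rows, the signal should be weaker and diffuse, though probably above that of untransformed cells.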